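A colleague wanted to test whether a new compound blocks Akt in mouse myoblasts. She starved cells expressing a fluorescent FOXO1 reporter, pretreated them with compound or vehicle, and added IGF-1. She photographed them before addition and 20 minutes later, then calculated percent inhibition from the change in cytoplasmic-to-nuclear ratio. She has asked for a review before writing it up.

An early snapshot is standard, but it can make an effective inhibitor look weak. In starved MCF10A cells receiving EGF plus insulin, such a reporter rises transiently despite Akt blockade, becoming specific after about an hour. That timing is unestablished for these myoblasts, so she should measure it.

She should film six hours, adding separate MK2206 and ipatasertib controls, and plot each control's median change from baseline divided by the vehicle's. Where both curves stay near zero, she can take each cell's median change and recalculate her compound's percent inhibition.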